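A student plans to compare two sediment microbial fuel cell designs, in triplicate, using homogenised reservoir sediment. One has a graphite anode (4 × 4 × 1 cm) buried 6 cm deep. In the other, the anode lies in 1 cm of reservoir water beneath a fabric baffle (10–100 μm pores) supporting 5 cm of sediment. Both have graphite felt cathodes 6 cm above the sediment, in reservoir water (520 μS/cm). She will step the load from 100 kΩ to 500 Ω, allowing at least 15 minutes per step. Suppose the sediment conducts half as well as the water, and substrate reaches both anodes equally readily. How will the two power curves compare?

A misleading result would be a reproducible power gain credited to substrate transport but actually caused by lower electrical resistance. Triplicates and homogenised sediment would not expose this, because the difference would be built into every baffled cell.

Its size can be estimated. The water has a resistivity of about 1,900 Ω·cm and the sediment about 3,800 Ω·cm. The buried design has 6 cm of each between its electrodes, equivalent to 18 cm of water. The baffled design has 5 cm of sediment and 7 cm of water, equivalent to 17 cm. For equal cross-sections, that saves about 6%, and the fabric adds a little resistance back. Water around the anode also helps current spread, perhaps saving some tens of ohms. However, anode and cathode polarisation probably contribute hundreds to thousands of ohms in cells this small. Since peak power varies inversely with total internal resistance, a 50% gain would require removing a third of that total, far more than this change is likely to deliver.

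Oxygen in the water layer could instead depress the baffled cell's voltage. That small supply should be consumed during start-up, however, and 5 cm of sediment prevents appreciable replenishment.

With equal substrate access and established biofilms, the two power curves should therefore nearly overlap, with similar open-circuit voltages and peaks at similar loads. Any advantage for the baffled design should be roughly a few percent to ten percent, mostly at the lower load resistances, and could easily be lost in the variation between cells.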